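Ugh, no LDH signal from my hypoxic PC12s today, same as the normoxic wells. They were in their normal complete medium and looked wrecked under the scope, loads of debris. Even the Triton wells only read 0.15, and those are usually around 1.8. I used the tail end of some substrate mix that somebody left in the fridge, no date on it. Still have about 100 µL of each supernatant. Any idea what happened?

That substrate mix has almost certainly gone off. Triton wells should read high whatever the hypoxia did, so 0.15 means the assay failed, and reconstituted mix keeps poorly in the fridge. Your experiment is probably recoverable.

Keep the supernatants at 4 °C and rerun them today or tomorrow. Don't freeze them, as that costs LDH activity.

- Make fresh mix and test it first on the kit's positive control or freshly lysed spare cells. Run any remaining old mix alongside to confirm the cause.
- Once that works, assay 25 µL of each supernatant in duplicate, made up to your usual volume with PBS. This leaves enough for another try.
- Dilute the Triton samples and a complete medium blank identically, since serum contributes its own LDH.

If fresh mix also fails, check the wavelength (490 nm for most kits) and assay buffer, then try another kit. If the positive control works but your saved Triton samples stay low, suspect incomplete lysis or too few cells, as PC12s wash off easily. You could still compare hypoxic and normoxic readings, but couldn't calculate percent cytotoxicity.

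With all that debris, spin the samples at about 250 g for five minutes before pipetting. Freeze the leftover fresh mix in dated, foil-wrapped aliquots if your kit allows.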